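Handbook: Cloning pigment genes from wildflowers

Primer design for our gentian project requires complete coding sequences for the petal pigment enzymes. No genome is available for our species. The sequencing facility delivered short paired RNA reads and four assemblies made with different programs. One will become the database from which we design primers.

1. Run RSEM-EVAL and TransRate with matching reads and length cutoffs, because picking one judge largely picks the winner. RSEM-EVAL favors completeness, letting duplicates and misassemblies past its size penalty. TransRate favors correctness but forgives fragments.
2. See whether your rankings conflict. They can be nearly opposite, although experience differs among labs.
3. Shortlist by complete BUSCOs and proteins spanned by single contigs, because cloning needs both ends.
4. Among similarly complete assemblies, prefer fewer duplicated BUSCOs and give TransRate extra weight, because false transcripts waste primers.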